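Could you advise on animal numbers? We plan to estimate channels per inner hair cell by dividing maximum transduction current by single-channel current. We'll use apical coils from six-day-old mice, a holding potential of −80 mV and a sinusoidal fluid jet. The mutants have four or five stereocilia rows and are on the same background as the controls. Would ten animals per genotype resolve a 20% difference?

Before counting animals, consider your numerator. It is a ceiling, found by pushing on a fragile, irregular structure. When a stimulus reaches some parts poorly, raising it may break the whole before those parts respond. Gentle and forceful measurements then both read low, and replication won't remove the error.

Bundles with extra rows can move poorly in a jet, probably leaving some rows understimulated. You could undercount channels in the mutant alone, perhaps enough to erase a real 20% excess.

A stronger sinusoid can split these bundles before recruiting everything, whereas an excitatory offset can draw out more current without damage, though the evidence is limited. Run a pilot at an amplitude that keeps the rows together. Try five cycles at 50 Hz, a 100 ms step toward the tallest row, and an identical second burst. Start the step near a quarter of peak drive, increasing cautiously until the second response stops growing. A second-to-first ratio above one suggests missed current. Base your animal numbers on the between-animal scatter in the largest reproducible currents from that pilot.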